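Anyone used to testing rat paws would assume that the same filaments will do for the chin. I read that a feeding rat often needs more than their 15 g maximum before it flinches. A range built around a sensitive target can make a less sensitive one seem to feel nothing.

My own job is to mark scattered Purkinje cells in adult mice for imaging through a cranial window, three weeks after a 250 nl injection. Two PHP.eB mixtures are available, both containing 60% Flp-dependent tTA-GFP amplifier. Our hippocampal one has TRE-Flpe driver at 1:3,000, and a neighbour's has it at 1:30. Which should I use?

Our own sounds safer for sparseness, but it was tuned on another target, and an input below threshold yields almost nothing. It is my paw series, and Purkinje cells are the chin, probably because leaky Flpe sets off their feedback less often. I would be fitting windows over dark tissue and blaming the optics.

I will take the neighbour's. Purkinje cells label sparsely at about 1:30, needing 30–300 times more driver than hippocampus. That figure rests on little evidence, so I will also try 1:10 and 1:100 before any window surgery. If labelling is crowded, I will cut the driver alone, because diluting everything makes activation fall nonlinearly.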